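A treatment chosen to remove one thing may change a related thing too, and if both affect the outcome, their effects become confused. Repeatedly dosing Arabidopsis buds with potassium iodide removes hydrogen peroxide, but also raises the superoxide signal in mature petals, for unknown reasons. Altered cell shapes could reflect either oxidant, so comparison with untreated flowers cannot assign them to peroxide.

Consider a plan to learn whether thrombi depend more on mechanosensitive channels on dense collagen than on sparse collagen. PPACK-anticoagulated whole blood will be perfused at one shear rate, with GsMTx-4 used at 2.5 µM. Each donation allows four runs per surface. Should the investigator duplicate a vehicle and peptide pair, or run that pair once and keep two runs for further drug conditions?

Duplication improves precision, but still asks a single reagent to isolate a single pathway. As in the petals, whatever else changes will be counted with it. The shared pattern implies no shared mechanism, and the neighbour here has to be known from platelet pharmacology. It is P2X1, an ATP-gated channel that supports thrombus growth in whole blood and loses about 40% of its calcium response at this dose. Both estimates could be inflated, and a surface that relied more on ATP could appear more mechanosensitive.

The second design is better, because this neighbour can be switched off. Give the spare runs to 1 µM NF449, which fully blocks P2X1, and to NF449 plus GsMTx-4, matching solvent throughout. Calling their volumes N and NG, calculate 100 × (1 − NG/N) for each surface and donor. Compare the surfaces on these paired percentages, stating that they describe GsMTx-4 sensitivity with P2X1 blocked.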